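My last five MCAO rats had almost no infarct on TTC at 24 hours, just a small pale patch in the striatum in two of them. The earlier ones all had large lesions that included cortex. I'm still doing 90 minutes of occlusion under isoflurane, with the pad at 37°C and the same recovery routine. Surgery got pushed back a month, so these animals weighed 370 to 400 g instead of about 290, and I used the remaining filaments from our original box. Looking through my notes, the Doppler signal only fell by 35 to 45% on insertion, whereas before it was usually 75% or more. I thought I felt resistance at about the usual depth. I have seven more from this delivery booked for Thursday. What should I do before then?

Get larger filaments, because your rats have most likely outgrown the original ones. A Doppler fall of only 35 to 45% means incomplete occlusion, and you can feel resistance at the usual depth while blood still leaks around the tip.

For 370 to 400 g, try silicone-coated tips of about 0.41 to 0.45 mm, compared with the usual 0.37 to 0.39 mm at 290 g. Check the supplier's weight chart, order two sizes with your current coating length, and reweigh the rats beforehand.

Insertion may also be slightly short, since larger rats can need 20 to 22 mm from the bifurcation. Advance gently under Doppler guidance, stopping at resistance to avoid perforation. If extra depth gives the full drop, it was distance, and if only a thicker tip does, it was diameter. Also inspect the old filaments under a microscope for damaged coating.

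On Thursday, require a sustained drop of at least 70%, and stop to reassess if the first two rats fail. If you can, do those two earlier and see their TTC before committing the other five. Should the filaments not arrive, postpone or use new rats at about 290 g, since longer occlusion won't fix a leak.

Record the last five as failed occlusions, and give this heavier batch its own controls.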